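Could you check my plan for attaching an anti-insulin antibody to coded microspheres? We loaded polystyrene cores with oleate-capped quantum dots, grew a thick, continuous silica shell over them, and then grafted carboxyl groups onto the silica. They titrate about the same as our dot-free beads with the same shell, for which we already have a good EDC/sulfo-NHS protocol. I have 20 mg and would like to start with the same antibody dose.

Yes, start with your established dose. Borrowing conditions from dot-free beads goes wrong when oleate-capped dots collect on a carboxylated surface, where they appear to block coupling sites while the titration stays high. Your dots were sealed under continuous silica before any carboxyls were added. They cannot reach those groups, so the antibody meets the same surface on both kinds of bead.

Take a few milligrams, wash them into MES and activate with fresh EDC/sulfo-NHS for your normal time. Remove the excess reagents and add antibody in your amine-free coupling buffer, at the usual amount per milligram. Then quench, block and wash as you always do. Carry along a tube without EDC to see how much antibody merely adsorbs.

The matching titrations are a reasonable sign that the grafting went as usual, while the antibody dose comes from your earlier optimization. Check the conjugate with an insulin standard and a blank, and if it meets your normal criteria, couple the remainder.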